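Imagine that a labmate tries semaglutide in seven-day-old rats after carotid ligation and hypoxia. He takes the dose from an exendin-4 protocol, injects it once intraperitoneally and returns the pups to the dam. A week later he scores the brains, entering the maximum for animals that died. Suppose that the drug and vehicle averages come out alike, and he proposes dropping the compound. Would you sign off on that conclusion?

The conclusion is premature. In neonatal mice with this kind of injury, semaglutide can cause prolonged hypoglycaemia, and a dose borrowed from exendin-4 can show no benefit even though a smaller one with glucose protects. Whether rat pups respond that way has not been established, so he should find out before judging the compound.

1. Reopen the existing records. Count deaths in each group and calculate the scores of survivors separately. A few maximum scores can cancel an improvement among the remaining animals, so both versions belong in the report.

2. Injure a fresh set of pups and give the same semaglutide dose or vehicle. Measure blood glucose at 30 minutes, 2 hours and 24 hours. These times catch an early fall and show whether it persists, neither of which he can learn from brain sections.

3. If the treated rats run lower than the controls, try a reduced dose together with oral glucose first. Change both, because high exposure might do harm that sugar alone would leave untouched, such as dehydration. Begin the glucose at injection, repeat it according to the readings, and confirm that blood levels are corrected before fixing the rat dose. He should not count on a move to subcutaneous injection to solve it.

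4. If the two groups are low to the same degree, examine the injury procedure and how well the pups are feeding.

5. If glucose is normal, turn to other toxicity, drug exposure, treatment timing and statistical power. Similar average scores are no evidence in themselves that the drug failed to reach the brain.

6. Repeat the efficacy experiment with whatever correction the readings call for. If it uses glucose, include injured rats given vehicle plus glucose.

Ask him to keep semaglutide on the candidate list and schedule the blood measurements next.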